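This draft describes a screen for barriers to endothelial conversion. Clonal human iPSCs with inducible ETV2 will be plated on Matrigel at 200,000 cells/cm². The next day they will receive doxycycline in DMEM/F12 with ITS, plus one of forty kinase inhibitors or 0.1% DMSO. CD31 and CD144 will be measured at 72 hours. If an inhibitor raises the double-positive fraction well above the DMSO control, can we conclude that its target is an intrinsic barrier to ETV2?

The baseline includes a routine supplement that is also a signal to the cells. If a background ingredient depresses a response, anything that counteracts it will look like an enhancer. The screen then reports on an obstacle that the experimenter supplied.

ITS supplies insulin, which reduces the purity of ETV2-only inductions. How it does so is unsettled, but it signals through kinases, so some of your inhibitors might simply cancel its effect. Your control will probably be needlessly low, and a hit could be called an intrinsic barrier when it matters only in supplemented medium.

Without insulin, this induction normally exceeds 95% purity, which leaves little for an enhancer to improve. Establish that baseline before screening:

1. Keep your seeding density, and proceed only if the wells are close to confluent after 24 hours.
2. Rinse, then add plain DMEM/F12 with 1 µg/mL doxycycline. Omit ITS, and don't substitute standard B-27 or Advanced DMEM/F12, as both contain insulin.
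3. Feed daily and stain at 72 hours, expecting a net loss of cells.
4. Run DMSO wells with and without ITS. If omission alone brings purity above 95%, do not interpret rescue in ITS as evidence of an intrinsic barrier.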